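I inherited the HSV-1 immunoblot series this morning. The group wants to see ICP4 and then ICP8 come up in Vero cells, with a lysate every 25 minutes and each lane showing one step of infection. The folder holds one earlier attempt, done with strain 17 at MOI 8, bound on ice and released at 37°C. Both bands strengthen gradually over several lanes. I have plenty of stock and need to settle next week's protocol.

Those gradual bands could just reflect more cells switching on. My instinct is to shorten the entry window, but even genomes delivered to nuclei together start expressing at scattered times. Much of the waiting apparently happens in there, beyond the reach of any wash.

Temperature is my best lever, so I'll release at 39°C to bunch the starts. I'll also go to MOI 20. Eight already reaches practically every cell, but more virus helps the median cell catch up with the leaders.

That means an hour at 4°C, rocking each quarter hour, one cold PBS rinse, and fast warming at time zero. I'll try one volume of ice-cold medium followed immediately by four at 42°C in a dummy well, since that recipe is meant for small chambers. Plates must then stay at 39°C, alongside mocks for each harvest.

The support is mostly from a heat-responsive reporter, so I'll first stain for ICP4 over time at both temperatures and see whether the positive fraction climbs more steeply. I won't promise sharper late proteins.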